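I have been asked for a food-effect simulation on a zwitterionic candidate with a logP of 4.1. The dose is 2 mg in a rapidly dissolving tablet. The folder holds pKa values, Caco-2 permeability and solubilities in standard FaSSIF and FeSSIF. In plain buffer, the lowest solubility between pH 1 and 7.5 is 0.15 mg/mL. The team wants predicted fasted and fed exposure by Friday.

Do I need more media first? With lipophilic zwitterions, oleic acid can lower fasted micellar solubility, so partition coefficients from standard media, which lack it, can inflate fasted exposure. That matters when solubility limits fasted absorption, and I would then measure and fit lipid-supplemented media separately.

Here, though, 250 mL of plain buffer dissolves about 37 mg, nearly twenty times the dose. The tablet needs no help from micelles. I will fit the coefficients to the standard FaSSIF and FeSSIF values and simulate both states as usual.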